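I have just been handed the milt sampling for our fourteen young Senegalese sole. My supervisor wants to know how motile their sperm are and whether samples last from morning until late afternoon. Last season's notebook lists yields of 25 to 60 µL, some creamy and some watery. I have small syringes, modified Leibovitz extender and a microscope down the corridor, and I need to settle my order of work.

My instinct is to collect only the creamy drops, measure them and then dilute. But I cannot realistically keep urine out of sole milt, whatever it looks like. Urine seems to set sperm off early by shifting osmolality and pH, so they would be wearing out while I sorted and pipetted. Even a few minutes would cost motility and shorten storage. The extender has to be waiting inside the syringe.

How much do I load without knowing the yield? I will take the low end, 25 µL, and put four times that, 100 µL, into a 1 mL syringe. I will bring it right to the tip and write down the reading before lifting the fish.

Then I will massage the testes gently several times and press along the ducts towards the pore. Every drop goes directly into the extender with gentle mixing, urine and all. That includes the first, which might be the best, though support for that is slight.

I can get the volume afterwards by subtraction, checking small totals by pipette in a microtube. If I end with 145 µL, I collected 45 µL and must add 80 µL to reach four volumes of extender. If I end with 120 µL, I have overshot and will record 120 divided by 20, a sixfold dilution. Tubes go over ice and then into the fridge at 4°C.

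To score them, I will mix 1 µL with about 20 µL of seawater and read at 30 seconds, three times over, dropping samples that barely move. I expect a decline by afternoon, with some zeros, so I will report both the share still moving and their motility.

None of this measures fertility. Anyone wanting these samples for eggs should take them early, retest, and multiply diluted volume by its concentration and motile fraction, aiming tentatively for 1,600 motile sperm per viable egg.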